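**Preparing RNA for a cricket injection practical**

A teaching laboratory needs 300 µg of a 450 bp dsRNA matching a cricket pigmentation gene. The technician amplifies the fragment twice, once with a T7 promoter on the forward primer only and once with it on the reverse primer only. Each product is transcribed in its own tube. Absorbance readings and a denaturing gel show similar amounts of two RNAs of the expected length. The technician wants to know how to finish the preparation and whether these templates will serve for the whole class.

The yield of a T7 reaction depends partly on whether polymerases travel toward each other along the same DNA molecule. When two promoters face inward across one target, output can fall severalfold, probably through interference between the enzymes. The remedy in that case is to point the promoters outward and give each its own target copy.

Here, each template carries one promoter and occupies a separate tube. No polymerase can meet another head-on, so there is no such loss to recover, and the existing templates should be kept.

The preparation is finished in the ordinary way. Combine equimolar amounts of the two strands in annealing buffer, heat them briefly, and let them cool slowly. Digest the template with DNase, remove unpaired RNA with RNase T1, and purify the duplex. Its mass in micrograms is A260 × 46.5 × dilution factor × volume in mL. Multiply this by the full-length fraction estimated from a native gel. Dividing 300 µg by that result gives the number of equivalent preparations required, which should be rounded up.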